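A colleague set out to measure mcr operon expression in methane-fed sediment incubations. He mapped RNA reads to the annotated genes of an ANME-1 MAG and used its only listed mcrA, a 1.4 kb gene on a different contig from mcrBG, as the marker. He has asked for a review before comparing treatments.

Counting reads on the annotated mcrA is the natural choice, but it could pool transcripts from two similar genes. This one may be a truncated duplicate, with the operon copy left unannotated at a contig end. He should search the raw DNA following mcrG against full-length McrA in six frames, and check the short gene for flanking XerC/XerD-type integrases. If both appear, he should recover the operon copy with long reads or sequenced PCR products, then count only reads that distinguish the copies. Sequencing also tests the arrangement, which is known only from MAGs.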